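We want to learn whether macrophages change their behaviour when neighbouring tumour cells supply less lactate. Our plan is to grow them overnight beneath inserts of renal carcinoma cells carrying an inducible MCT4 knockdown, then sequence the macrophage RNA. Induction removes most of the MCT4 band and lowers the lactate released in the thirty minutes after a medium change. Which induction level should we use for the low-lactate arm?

Choose a level only after showing that it lowers output all night, with permeability and intracellular pH (pHi) measured alongside. Lactate collects behind a partial block and pushes harder through the transporters that remain, so your two arms could deliver almost the same amount.

Such recovery occurs in pancreatic cancer lines, although breast cancer and osteosarcoma cells can stay at reduced output. The evidence is inconsistent and covers few lines, so check yours before sequencing.

1. Read pHi with calibrated cSNARF1 at each induction level, and prefer levels that do not shift it. A drop of just 0.1 can remove roughly a fifth of flux.

2. Obtain permeability, P, which a blot cannot give you. Bathe dye-loaded cells in 30 mM lactate for five minutes and flush it away quickly. Efflux is the initial pHi slope times intrinsic buffering capacity, found by withdrawing ammonium in steps. Divide efflux by [H⁺]in and by loaded lactate, 30 mM × 10^(pHi − loading solution pH). Repeat at the end, in case another isoform takes over.

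3. Sample the tumour cells' medium from the first hour to about the sixteenth, and compare the settled rates. Keep cell number, volume, starting pH and strong buffering identical. Monitor medium pH, because pHi can follow it by over half as much.

4. Look for increased protein lactylation as indirect evidence of retention, with lactate supplementation and galactose feeding as controls. Also challenge cells with L-lactate, since some, including mouse T cells, slow their glycolysis in response.

5. Graph relative output against relative P. Where pHi has fallen, use uninduced cells at several medium pH values to see how much loss acidity explains.

If output tracks P at steady pHi, use the mildest induction giving the reduction you need. If output holds, this knockdown will not provide a low-lactate arm, although it may still affect growth.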